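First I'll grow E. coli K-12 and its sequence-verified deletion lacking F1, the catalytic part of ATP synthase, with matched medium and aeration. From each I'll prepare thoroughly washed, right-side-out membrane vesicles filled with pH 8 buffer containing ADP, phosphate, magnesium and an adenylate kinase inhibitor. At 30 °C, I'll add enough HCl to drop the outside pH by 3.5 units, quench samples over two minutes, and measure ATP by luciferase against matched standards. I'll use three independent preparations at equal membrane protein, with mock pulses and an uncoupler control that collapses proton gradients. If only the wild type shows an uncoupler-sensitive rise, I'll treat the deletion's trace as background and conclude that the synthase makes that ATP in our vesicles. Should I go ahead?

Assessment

A drop of 3.5 pH units at 30 °C supplies about 210 millivolts, or 20 kilojoules per mole of protons. With three to four protons entering per ATP, that is enough to drive synthesis from the loaded ADP and phosphate. The acid also takes the outside to about pH 4.5, which could damage proteins, but F1 faces the buffered interior of right-side-out vesicles and exposure is brief. Damage, or charge building up as protons enter, would reduce the yield without creating a false positive.

The ADP could itself supply a signal, either through contaminating ATP or through adenylate kinase converting two ADP molecules into ATP and AMP. Contamination would appear in the mock pulses and in both strains. Washing and the inhibitor suppress the kinase, and any surviving activity needs no proton gradient, so it would persist with uncoupler. Neither source produces the required pattern.

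Removing F1 can also leave the membrane sector, Fo, as an open proton channel. The deletion vesicles might therefore lose their gradient faster, making them resemble an uncoupled sample. That would mislead me if it concealed a second enzyme making ATP from the gradient. But ATP synthase is the only credible candidate in washed E. coli membranes given just ADP and phosphate. The remaining background reactions do not draw on the gradient, so a leak should barely change them, and the uncoupled wild type provides a separate view of that baseline.

Acid and uncoupler could also dim luciferase, making a lower reading look like inhibited synthesis. Quenching and matched standards account for that, and interference with detection would not explain a rise confined to the pulsed wild type when both strains receive the same additions.

Yes, go ahead as planned. If only the wild type shows an uncoupler-sensitive rise across the three preparations, I would be confident in attributing that ATP to the synthase in your vesicles.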